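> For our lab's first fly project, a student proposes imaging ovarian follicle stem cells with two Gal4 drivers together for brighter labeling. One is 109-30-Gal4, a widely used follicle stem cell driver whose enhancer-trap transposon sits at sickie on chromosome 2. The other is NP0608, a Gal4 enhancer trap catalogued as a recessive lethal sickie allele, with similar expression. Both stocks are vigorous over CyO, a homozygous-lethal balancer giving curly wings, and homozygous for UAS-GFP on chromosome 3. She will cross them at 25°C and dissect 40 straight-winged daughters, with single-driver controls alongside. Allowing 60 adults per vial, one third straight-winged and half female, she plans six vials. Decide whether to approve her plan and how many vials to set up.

Six vials of 60 adults give 360 flies, of which 120 should be straight-winged and 60 should be straight-winged daughters. That is a comfortable margin over 40, so I have no quarrel with the arithmetic. But what has to happen for a third to have straight wings? The CyO homozygotes must die, which they will, and flies carrying both drivers must survive as well as their curly siblings.

Those flies have an insertion at sickie on each copy of chromosome 2. NP0608 is catalogued as a recessive lethal allele, so their survival depends on the 109-30 chromosome supplying enough sickie function. It is easy to think of 109-30 as just a label, but it is also a transposon in that gene. Her cross is really a complementation test, and the class she wants is the one that could die.

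Does the vigour of the stocks reassure me? It doesn't, because CyO supplies a working sickie copy in both. Nor does the wide use of 109-30, since drivers are normally used heterozygously. Its being kept over CyO hints that its homozygotes do poorly. The single-driver controls would also be healthy either way.

Could the flies be fine anyway? The 109-30 insertion might spare gene function, or the lethality on either chromosome might come from a second mutation, which is common in insertion stocks. So I can't call this certain, although on the stated facts I think missing or scarce double-driver adults are more likely than not. My other worries fall away, since curly wings score well at 25°C and every offspring inherits two copies of UAS-GFP.

Extra vials cannot rescue a lethal genotype, so I won't approve the dissection plan yet. She should set up two vials as a viability test and score wings through the end of eclosion. About 40 of 120 adults should be straight-winged if the chromosomes complement, in which case she can proceed with six vials. If essentially all are curly, she should drop the combination and image with 109-30 alone.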